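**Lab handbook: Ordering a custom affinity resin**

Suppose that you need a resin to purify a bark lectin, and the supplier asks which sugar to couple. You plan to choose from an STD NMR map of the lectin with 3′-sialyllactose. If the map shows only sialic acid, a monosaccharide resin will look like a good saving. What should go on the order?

1. **Hold the order until you have tested the fragment.** With New Jersey polyomavirus VP1, this same map hides a galactose that provides almost a third of the interface, and sialic acid's methyl glycoside shows no detectable binding at 2 mM. That requirement is unproven for your lectin, but missing it could waste the resin.
2. **Run 2 mM 2-O-methyl-α-Neu5Ac, starting with 27 µM lectin and 2 s saturation.** This matters most, since it directly tests the sugar you hope to buy.
3. **Spike a blank sample with 3′-sialyllactose.** Signals from the parent rule out dead protein. Record the glycoside as undetected at 2 mM, because weaker binding remains possible.
4. **Run 3′- and 6′-sialyllactose together at 1 mM each.** Their sialic acid equatorial H3 shifts differ, revealing which linkage binds. Repeat a silent isomer separately, since its partner might displace it.
5. **Order the monosaccharide only with positive evidence.** Either the glycoside must bind, or both linkages must bind with a structure showing only sialic acid contacts. Failing that, order 3′-sialyllactose resin.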